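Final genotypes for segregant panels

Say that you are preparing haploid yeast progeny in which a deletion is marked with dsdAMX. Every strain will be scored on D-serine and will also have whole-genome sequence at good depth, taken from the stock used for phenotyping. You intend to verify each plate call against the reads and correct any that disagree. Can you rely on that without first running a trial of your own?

Yes. Independent verification and correction works, and the reads test each strain directly.

1. Examine every strain, because dsdAMX plate calls can be wrong a tenth of the time or more, even with correct parents and 1:1 segregation.
2. Confirm that the gene has only background coverage in supposed deletions and is detectable in the others, since errors could run either way.
3. Record plate and sequence calls separately, so that corrections remain traceable.
4. Leave ambiguous strains missing, because misclassification distorts effect estimates. Analyse the rest using their sequence genotypes.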